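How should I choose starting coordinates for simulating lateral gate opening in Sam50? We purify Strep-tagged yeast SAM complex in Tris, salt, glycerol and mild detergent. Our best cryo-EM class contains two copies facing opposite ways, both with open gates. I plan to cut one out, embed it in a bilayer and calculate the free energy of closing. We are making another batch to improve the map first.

The usual approach is to isolate one copy computationally, but that retains any distortion caused by its partner. Inverted pairs probably form in detergent and may hold those gates open.

Make your next batch with 200 mM arginine from solubilization through affinity elution, checking the pH, and omit it during size exclusion. Compare concentrated preparations made with and without arginine by blue-native PAGE, expecting monomer enrichment rather than complete conversion. If pairing persists, screen additives for thermal stability and aggregation, then test hits from extraction onward using the same gel. Build your simulation from the monomer map.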